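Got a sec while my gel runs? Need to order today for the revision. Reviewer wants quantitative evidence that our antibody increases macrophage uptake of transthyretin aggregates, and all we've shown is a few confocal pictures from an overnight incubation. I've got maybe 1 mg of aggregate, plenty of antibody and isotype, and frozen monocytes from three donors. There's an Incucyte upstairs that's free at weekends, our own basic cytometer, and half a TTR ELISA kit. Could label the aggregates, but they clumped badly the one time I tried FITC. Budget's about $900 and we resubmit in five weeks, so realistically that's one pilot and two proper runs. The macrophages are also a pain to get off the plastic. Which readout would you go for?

I'd use pHrodo Red on the Incucyte, which gives uptake kinetics without detaching cells. Order the succinimidyl ester, plus M-CSF if needed, and start differentiating cells now.

Label just 100 µg initially, at about two dyes per TTR monomer, because overlabelling may have caused your clumping. Wash, sonicate briefly and check that antibody still binds.

Try 5 µg/ml aggregate with antibody, isotype, no antibody and antibody plus cytochalasin D. Image triplicates every 30 minutes and compare early slopes, running all three donors each time.

If the pilot clumps, feed unlabelled aggregate for 30 minutes, fix in place and quantify by confocal, staining TTR in different colours before and after permeabilisation. I'd skip the ELISA, which may detect aggregates poorly.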